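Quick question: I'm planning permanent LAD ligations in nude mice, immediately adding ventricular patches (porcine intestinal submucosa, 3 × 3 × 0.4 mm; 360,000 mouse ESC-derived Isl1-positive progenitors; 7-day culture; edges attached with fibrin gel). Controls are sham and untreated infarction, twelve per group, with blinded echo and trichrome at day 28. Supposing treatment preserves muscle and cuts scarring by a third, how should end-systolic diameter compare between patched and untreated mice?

I start from what sets end-systolic diameter: how large the ventricle has become and how far it contracts. Permanent LAD ligation leaves a thin, noncontracting wall and causes dilation over four weeks. Preserving muscle and reducing scar should limit dilation and improve shortening, both of which reduce the diameter.

I do wonder about the measurement. A single M-mode diameter represents a normal ventricle well because that chamber is fairly symmetrical and contracts evenly. These hearts will have anterior and apical infarcts, so a line near the base could miss much of the difference. However, a typical permanent ligation reaches the mid-papillary level and remodels the whole chamber. Uneven geometry is therefore more likely to affect the size of the difference than its direction, and a consistent imaging level with long-axis views will cover it.

Echo also relies on a visible inner wall boundary. Could the patch obscure that? At 0.4 mm it is substantial beside a thinned mouse wall and could inflate wall thickness, but it is hydrated soft tissue on the outside of the heart. It would need to cast a strong shadow to spoil the cavity measurement, which is unlikely.

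I expect end-systolic diameter to be smaller in patched mice than in untreated infarcted mice, while remaining larger than in shams. As rough estimates, that might mean 2 to 2.5 mm in shams, 4 to 5 mm untreated, and 0.5 to 1 mm less than untreated with the patch. That benefit would belong to the whole treatment of cells, scaffold and fibrin.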